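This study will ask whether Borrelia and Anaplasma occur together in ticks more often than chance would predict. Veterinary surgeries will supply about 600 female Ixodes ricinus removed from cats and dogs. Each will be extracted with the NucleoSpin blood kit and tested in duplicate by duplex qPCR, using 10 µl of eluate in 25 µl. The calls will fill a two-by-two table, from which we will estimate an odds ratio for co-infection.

Negative calls will be validated before the table is built. Such extracts can block amplification completely at this volume. Losing both targets moves co-infected ticks into the double-negative cell, while losing one makes them look singly infected, so the odds ratio could shift either way.

Because findings vary between laboratories, we will test about 20 of our negative extracts, covering both hosts and all feeding stages, including flat ticks. Both targets will be added to the master mix near the loads of interest, but high enough to amplify reliably. Each extract will run at 10 µl and 2 µl alongside a spike-only control. Failures and Cq delays will be tallied by target.

Without inhibition, the original calls will be used, with continuing spot checks. If it persists at 2 µl, we will try further dilution or re-purification and spike again. If 2 µl clears it, all extracts negative for either target, including single positives, will be retested unspiked at 2 µl. The odds ratio will then count a target as present if it amplified at either volume.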